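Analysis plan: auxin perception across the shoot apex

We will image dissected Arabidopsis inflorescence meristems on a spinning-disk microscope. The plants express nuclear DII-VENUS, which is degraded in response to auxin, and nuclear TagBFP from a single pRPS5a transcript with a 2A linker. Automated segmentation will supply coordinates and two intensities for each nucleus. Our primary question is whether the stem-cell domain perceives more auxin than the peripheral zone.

The conventional analysis treats any fall in VENUS/TagBFP as increased degradation, since both proteins are produced together. However, pRPS5a-driven VENUS-2A-TagBFP gives a lower ratio at the meristem center with no degron at all. Neither our choice of degron nor our microscope can be assumed to remove this unexplained dip, so the primary comparison will be against a nondegradable line.

Controls. We will build an auxin-insensitive version and a degron-free version, keeping the promoter, fluorophores, linker and localization. The former is the closer match, but such constructs can be silenced. Meristem expression will be confirmed in the generation imaged.

Measurement. Sensor and control will share growth conditions and acquisition settings. We will calculate R = VENUS/TagBFP for each L1 nucleus and register meristems by primordium position and by center, using a CLV3 marker where available.

Baseline. Each control's ratios will be divided by its own peripheral median. Averaging matched positions across plants, in bins fine enough to resolve the stem cells, will give B(x), which will appear beside the sensor map.

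Maps. We will compute R′ = R/B(x) and display C − R′, with a single constant C above all ratios. This correction is reasoned but unvalidated, and assumes both lines share one multiplicative bias.

Primary test. Each plant will contribute one center/periphery ratio from uncorrected R. We will divide the sensor mean by the control mean and bootstrap plants from both lines. Greater central perception will be claimed only if the confidence interval lies clearly below one. If no control is usable, any dip will be reported without interpretation.

Supporting checks. Auxin treatment should lower the sensor ratio and leave the control unchanged. We will also seek independent evidence, such as a FRET measurement of auxin concentration, bearing in mind that degradation depends on receptors too. A true central signal may lie on top of the baseline dip.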